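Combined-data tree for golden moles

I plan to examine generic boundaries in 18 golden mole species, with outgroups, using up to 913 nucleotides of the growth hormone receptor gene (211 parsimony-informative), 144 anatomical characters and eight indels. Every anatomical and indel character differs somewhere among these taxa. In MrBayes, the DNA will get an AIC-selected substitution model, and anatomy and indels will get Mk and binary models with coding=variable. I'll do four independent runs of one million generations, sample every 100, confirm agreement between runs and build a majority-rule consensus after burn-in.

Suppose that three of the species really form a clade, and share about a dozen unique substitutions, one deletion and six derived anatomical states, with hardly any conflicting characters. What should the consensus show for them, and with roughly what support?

A clade's posterior probability is estimated by how often it appears among the sampled trees, which depends on how well trees containing it explain the characters. If these three species were not a clade, about a dozen substitutions, a deletion and six anatomical states would require repeated origins or reversals. Chance similarity would tend to scatter support among rival groupings, and convergence from burrowing could explain some anatomy but hardly the matching DNA. The near absence of conflict fits common ancestry.

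The correction for recording only variable characters deserves a look, because it alters estimated branch lengths and can thereby shift support between topologies. Here coding=variable matches the data: every anatomical and indel character varies, and constant ones are absent. Even if characters unique to single species were undersampled, the main effect would be on branch lengths and marginal nodes. To overturn this group, the correction would have to turn seven supporting characters into opposition strong enough to outweigh a dozen substitutions, to which it is not applied. That is implausible.

The majority-rule consensus should therefore show the three species as a clade, with a posterior probability at or near 1.00, very likely above 0.95, in all four converged runs. The branching order within the trio depends on other characters shared by particular pairs and may remain unresolved. Whether the clade merits its own genus is a separate taxonomic judgement.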